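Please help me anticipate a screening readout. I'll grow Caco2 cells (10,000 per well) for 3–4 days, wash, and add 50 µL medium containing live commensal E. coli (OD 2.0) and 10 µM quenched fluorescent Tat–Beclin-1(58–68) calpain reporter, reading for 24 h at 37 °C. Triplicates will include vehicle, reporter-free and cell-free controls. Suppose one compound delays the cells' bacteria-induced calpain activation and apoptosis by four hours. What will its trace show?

Cleavage separates dye from quencher irreversibly, so the trace records accumulated product and its slope reflects protease activity. A delay will be visible provided that intact reporter remains and the product is still fluorescent when calpain activates.

Each well contains 500 pmol of reporter. Roughly 40,000 cells occupy about 0.1 µL, so even tenfold accumulation would put only about 2% of it inside them at once. Early exhaustion by the cells is unlikely. Bacterial proteases could cut Tat, but that produces light only if the cut separates the labels, and cell-free wells containing bacteria will reveal it.

The reporter might also perturb apoptosis or compete with natural calpain substrates. However, 10 µM is an ordinarily tolerated concentration for Tat conjugates, and a short, cleavable peptide is a weak competitor against abundant cellular proteins. It is also present in both arms, so it is unlikely to erase a four-hour difference.

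The larger concern is bacterial metabolism. OD 2.0 means roughly 100 million bacteria per well, enough to consume the approximately 1 µmol of glucose in a rich medium within several hours. The resulting acid could approach the buffering capacity and dim fluorescein, whose pKa is about 6.4, by twofold or more. This could make the baseline sag and compress the signal, so pH is worth checking in a pilot well. It should follow a similar course in both arms, however, and only near-complete quenching would conceal their separation.

The compound's trace should therefore stay near background for longer and begin its calpain-dependent rise about four hours after the vehicle trace. It will lie below vehicle during the rise and may catch up by 24 hours if both level off. Score the onset or time to half-rise against the bacteria-containing cell-free control, because an endpoint reading could miss this compound.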